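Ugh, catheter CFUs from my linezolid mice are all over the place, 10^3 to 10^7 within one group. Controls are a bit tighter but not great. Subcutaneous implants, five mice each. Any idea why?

Since the controls vary too, my first suspect is uneven starting burden or recovery, amplified by linezolid, which is largely bacteriostatic and leaves clearance to each mouse.

- Colonization varies when segments float or trap air. Fill each lumen, incubate segments individually, and rinse identically. Counts from five unimplanted pieces should fall within about half a log.
- Recovery suffers when plugs or clumps stay intact. Split the catheters, vortex for 30 seconds, sonicate for five minutes and vortex again. A substantial yield from a second round in fresh buffer means the first was incomplete.
- Implant sites differ, so check whether the high counts came from abscesses, open wounds or extruding catheters. Keep pockets away from the incision and trim tissue consistently.
- Exposure may be uneven, especially with a settling suspension. Mix before every dose, dose every 12 hours, and harvest at a fixed interval afterward.

Start with the unimplanted pieces and repeat sonication, since neither needs extra mice. If both look fine, harvest a group when treatment starts. Scatter there points to surgery or establishment, while tight counts point to later events, so check plasma levels. Tissue plugs may also keep drug out of intact tubes, so if high counts track with plugging, try pieces split before colonization and implanted open side down, though these can vary too.

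With five mice, one outlier can create that range. Use eight to ten next time, with two catheters each, and analyze mean log CFU per mouse.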